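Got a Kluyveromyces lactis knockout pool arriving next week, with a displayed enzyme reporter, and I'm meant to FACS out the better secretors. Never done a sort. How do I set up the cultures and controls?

Use this week for a practice run with the parent reporter strain, and book time with the sorter operator. You need a reporter-free strain stained identically, unstained cells, the parent as baseline, and heat-killed cells for the viability gate. Add single-colour controls and, if available, a known better secretor spiked at 1% to test enrichment.

When the pool arrives, expand it briefly and freeze aliquots, keeping at least 100 cells per mutant at every step, preferably 1,000. Start well-aerated cultures at OD600 0.1 to 0.2 and 28 to 30 °C. For a LAC4-driven reporter, use YP with 2% galactose. Compare 8, 24 and 48 hours in the pilot, choosing a time with clear signal that hasn't plateaued.

Assuming an epitope tag, wash about ten million cells in cold PBS with 0.5% BSA, stain with titrated antibody for 30 to 60 minutes on ice, wash and filter. Gate live singlets and collect the top 1 to 5% relative to forward scatter, since knockouts often change cell size. Recover in YPD with penicillin and streptomycin, and repeat once or twice, saving unsorted samples for comparison.

Finally, test 50 to 100 clones for supernatant activity, and remake the best knockouts in a strain secreting unanchored enzyme. Cell wall mutants can stain brightly without secreting any more.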